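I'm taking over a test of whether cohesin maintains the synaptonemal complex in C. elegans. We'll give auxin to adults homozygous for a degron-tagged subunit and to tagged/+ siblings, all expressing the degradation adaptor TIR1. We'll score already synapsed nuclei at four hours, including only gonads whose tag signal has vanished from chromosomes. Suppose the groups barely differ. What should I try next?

More auxin is the obvious suggestion, but we'll only be scoring gonads where depletion has worked.

What bothers me is subtracting a reference that has itself been processed, since any change they share cancels. Geochemists can underestimate weathering products by subtracting the extract of fresh rock, probably because crushing makes that blank reactive. My heterozygotes also lose protein from assembled chromosomes, so two damaged groups could persuade me that cohesin is dispensable.

In fly oocytes, destroying one allele's cohesin can give about half the full phenotype, although simply lacking that allele is harmless. Reports are mixed, and in worms this is only my suspicion. Next I'll add auxin-treated worms of both genotypes without TIR1, plus untagged TIR1 worms to test toxicity. I'll treat depleted heterozygotes as a partial-loss group, check whether they differ from their TIR1-free counterparts, and measure every effect against animals whose cohesin stays whole.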